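A seaweed chemist would naturally assume that the solid precipitated by calcium chloride is alginate. From a mild extract, however, much of it can be other material, so weighing it can exaggerate the yield. The general fault is to name a whole total after one contributor without measuring that contributor's share.

**Exercise**

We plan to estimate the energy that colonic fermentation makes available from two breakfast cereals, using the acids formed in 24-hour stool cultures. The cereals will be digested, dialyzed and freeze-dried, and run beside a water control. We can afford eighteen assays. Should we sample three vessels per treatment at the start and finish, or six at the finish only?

**Solution**

The final acid pool is our pellet, and newly made acid is the alginate within it. The remainder includes whatever acid came in with the cereal, which the water control lacks. Converting it all to energy would credit fermentation with too much, and six replicates would only make the wrong figure more precise.

Choose the first design. Extensive dialysis does not guarantee an acid-free digest, and an acid that finishes above the control may have been falling throughout. Sample all nine vessels immediately after inoculation, centrifuge and freeze the supernatants. Never borrow one cereal's baseline for the other. For each acid, calculate final minus starting concentration, subtract the control's change, and convert only that net amount to energy.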